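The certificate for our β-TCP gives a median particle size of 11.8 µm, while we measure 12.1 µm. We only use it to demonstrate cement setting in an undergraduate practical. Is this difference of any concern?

No, it's of no concern. The difference is 0.3 µm, or about 2.5%, which is well within normal variation between laboratories from sampling, dispersion and instrument settings. It won't noticeably affect mixing or setting, so use the powder with your usual recipe.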